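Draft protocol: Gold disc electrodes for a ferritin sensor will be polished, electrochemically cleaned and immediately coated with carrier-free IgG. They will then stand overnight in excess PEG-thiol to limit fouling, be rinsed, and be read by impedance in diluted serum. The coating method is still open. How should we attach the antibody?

Comments: Dirty gold is the usual concern, but cleaning just before coating covers it. I notice instead that successive reagents need the same finite sites, so one's gain can be the other's loss. In test strips using one antibody twice, extra detector can weaken the line, probably by covering sites needed for capture.

Here the thiol could claim the electrode, making a good antibody seem insensitive. On citrate gold particles, overnight backfilling can leave no detectable adsorbed antibody, probably by displacing it, whereas a sulfur-terminated linker preserves about half. The evidence is mixed even for particles, so treat this as a suspicion to test on discs.

1. React IgG with 2.5 equivalents of orthopyridyl disulfide-PEG-succinimidyl valerate overnight at 4 °C, pH 8.6.
2. Coat separate discs with linked and unmodified IgG, trying two hours first.
3. Backfill and rinse half of each set.
4. Compare retention using labelled anti-IgG, with PEG-only blanks, and confirm ferritin binding before adopting a route.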